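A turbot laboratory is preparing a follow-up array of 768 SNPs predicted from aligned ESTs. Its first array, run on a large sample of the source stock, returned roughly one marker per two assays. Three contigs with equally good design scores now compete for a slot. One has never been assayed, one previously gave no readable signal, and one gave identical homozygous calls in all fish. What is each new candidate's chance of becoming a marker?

A marker requires a working assay and a variable site, so yield is Y = s × p, where s is assay success and p is polymorphism among successes.

Suppose a fraction q of alignments are trustworthy, with polymorphism probability a. The remainder contain erroneous reads or rare haplotypes and have a lower probability b. Then p = qa + (1 − q)b.

A monomorphic result changes q, by Bayes' rule, to q(1 − a)/(1 − p). Since a exceeds p, q falls, lowering the prospects of the contig's other sites. Design scores miss this change.

Failure caused by an intron or variant under an oligo says little about q. Moving the oligos also leaves s near its baseline, so Y barely changes.

The untried and failed contigs thus share first place, at about one chance in two. The monomorphic contig comes last, at roughly one in three. That last value is a tentative planning figure which the algebra does not fix. Check it by estimating s and p for each history, with binomial confidence intervals.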